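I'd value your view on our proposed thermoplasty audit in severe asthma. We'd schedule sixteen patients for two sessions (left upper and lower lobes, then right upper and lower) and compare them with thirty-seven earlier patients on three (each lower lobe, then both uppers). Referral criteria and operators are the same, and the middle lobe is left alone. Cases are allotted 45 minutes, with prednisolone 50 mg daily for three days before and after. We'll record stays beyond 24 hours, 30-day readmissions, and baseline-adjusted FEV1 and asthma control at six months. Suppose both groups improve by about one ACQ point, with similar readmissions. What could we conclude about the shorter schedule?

My first reading would be that two sessions give about the same benefit as three, with one fewer bronchoscopy and steroid course. A one-point ACQ improvement is twice the usual threshold for clinical importance.

I do wonder whether the dose is the same, since you'd have 90 allotted minutes instead of 135 and might deliver fewer activations. But the same operators are treating the same four lobes, and activation numbers depend largely on the accessible airways. The old schedule already fitted two lobes into its last session. Any shortfall would also tend to make two sessions look worse, so it would hardly explain away a similar improvement. You're auditing the schedule as delivered, and that comparison survives a modest difference in activations.

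So the first reading holds: two sessions look like a workable alternative, with similar six-month control and no evident rise in readmissions. Report the overnight stays and FEV1 alongside that, with confidence intervals, since sixteen patients against historical controls can support comparable results without establishing formal equivalence.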